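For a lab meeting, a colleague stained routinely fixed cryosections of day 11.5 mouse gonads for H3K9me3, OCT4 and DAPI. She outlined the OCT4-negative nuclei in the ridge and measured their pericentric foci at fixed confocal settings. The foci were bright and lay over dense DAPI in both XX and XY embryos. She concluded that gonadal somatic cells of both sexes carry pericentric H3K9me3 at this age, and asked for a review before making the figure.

Every nucleus she measured is OCT4-negative, so her claim concerns somatic cells alone. That matters because the known staining problem in day 11.5 gonads affects the germ cells. After routine fixation they can seem to have lost H3K9me3 while the cells around them stain normally. A claim about germ cell loss would therefore call for post-fixing the slides for 30 minutes at 37 °C and confirming the difference in nuclear spreads.

Her analysis uses OCT4 only to leave those cells out. The population she scored stains well with ordinary preparation, and her conclusion rests on signal that is plainly present in the expected place. There is no negative result here for extra fixation to overturn, and no reason to collect fresh embryos for spreads.

She can go ahead with the existing slides. The figure should show both sexes with the same display settings, include DAPI so that readers can see the overlap, and state in the legend that the measurements come from somatic nuclei. Her conclusion stands as written.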